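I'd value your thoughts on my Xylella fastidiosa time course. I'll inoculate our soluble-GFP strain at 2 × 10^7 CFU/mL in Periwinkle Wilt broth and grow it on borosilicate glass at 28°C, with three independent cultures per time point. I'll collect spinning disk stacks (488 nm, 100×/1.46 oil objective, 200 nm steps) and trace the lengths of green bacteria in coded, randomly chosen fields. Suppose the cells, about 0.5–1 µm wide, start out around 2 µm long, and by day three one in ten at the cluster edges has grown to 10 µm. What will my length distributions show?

Tracing cytoplasmic GFP works best on separate rods lying flat, with fluorescence filling each cell and dipping between neighbours. Let's see whether our cells meet those conditions.

Could a chain pass for one long cell? With this objective we have roughly 0.2–0.25 µm lateral resolution. The envelope gap is smaller than that, but rounded poles on cells 0.5–1 µm wide produce a visible waist and intensity dip. To mistake five ordinary cells for a 10 µm one, we'd have to miss four consecutive junctions. An occasional dividing pair may read as 4 µm, but a false 10 µm population is unlikely.

Could crowding or tilt hide long cells? Dense cluster centres will be harder to trace, but our long cells sit at the accessible edges, and 200 nm steps let us follow them in three dimensions.

So we should see an early peak near 2 µm, with that peak persisting on day three alongside a clear tail or small second peak near 10 µm. The long cells should make up about 10% of edge cells, and less of the whole population if the interiors stay short. At the edges, the median will barely move while the mean rises to roughly 2.8 µm.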